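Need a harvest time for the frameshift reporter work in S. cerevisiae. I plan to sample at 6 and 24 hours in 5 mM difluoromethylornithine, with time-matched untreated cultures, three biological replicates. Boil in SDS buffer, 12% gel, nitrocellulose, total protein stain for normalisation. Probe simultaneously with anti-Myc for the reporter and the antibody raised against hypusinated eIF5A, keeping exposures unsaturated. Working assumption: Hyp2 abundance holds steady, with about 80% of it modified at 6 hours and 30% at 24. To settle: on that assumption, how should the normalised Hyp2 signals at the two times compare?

An antibody specific for hypusine reports Hyp2 abundance multiplied by the modified fraction. With abundance constant relative to total protein, the signals should stand at 80 to 30. Hypusination is essentially irreversible, so this decline requires dilution or turnover. Roughly 1.4 doublings without new modification would suffice, which is plausible over 18 hours even with slowed growth.

Binding to unmodified Hyp2 could compress the difference. If that form gave 5% of the signal per molecule, the ratio of late to early signal would rise from 0.38 to about 0.41, and at 10% it would reach 0.45. Hiding the decline would take nearly equal recognition. That is unlikely for a hypusine antibody, because the modification adds a substantial hydroxylated aminobutyl group. Deoxyhypusine is a closer mimic, but spermidine depletion limits its formation too, leaving mainly unmodified lysine.

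Saturation could also flatten the comparison, since Hyp2 is abundant. At very roughly 0.1 to 0.5% of protein, a 20 µg lane holds 20 to 100 ng. Nitrocellulose binds tens of micrograms per square centimetre, or a few micrograms over a band's area, so capacity is ample at ordinary loads, and exposures are already being kept unsaturated.

The normalised 24-hour signal should therefore be about 0.38 of the 6-hour signal, a roughly 2.7-fold drop. If untreated Hyp2 is almost fully modified, the treated samples should read about 80% and 30% of their matched controls. On this assumption, 24 hours is the better harvest for testing reduced hypusination.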